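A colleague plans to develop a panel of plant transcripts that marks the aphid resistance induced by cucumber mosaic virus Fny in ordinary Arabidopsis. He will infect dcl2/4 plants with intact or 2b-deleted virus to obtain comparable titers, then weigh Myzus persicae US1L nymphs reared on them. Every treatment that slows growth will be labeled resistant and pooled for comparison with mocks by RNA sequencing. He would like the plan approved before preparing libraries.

The pooled label is the weakness, since every marker depends on it. Both infections will qualify by weight, yet only the deletion virus recreates normal feeding deterrence. With intact virus in dcl2/4, aphids keep feeding and stay impaired after leaving, which is suggestive of toxicity. The panel would blend two different plant states.

He should add Col-0, run mock and both viruses across the two hosts concurrently, and check titers. Each treatment needs five-day growth rates from at least 24 day-old nymphs, calculated as ln(final weight/initial weight)/5. Those nymphs should then move to healthy Col-0, with recovery assessed against aphids moved from mocks of the same genotype. Twelve-hour electrical penetration graphs from about 15 adults per treatment will show whether phloem ingestion falls below mock levels, overall or in either half.

The plan should be approved with revised labels. Intact virus in Col-0 defines the target class, only treatments sharing its reduced feeding and recovery join it, and intact virus in dcl2/4 is analyzed separately.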